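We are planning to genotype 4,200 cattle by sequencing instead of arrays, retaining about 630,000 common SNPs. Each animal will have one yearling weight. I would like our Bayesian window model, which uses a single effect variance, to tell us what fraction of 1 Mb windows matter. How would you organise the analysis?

You'll have 150 SNPs per record, where simulated cattle traits yield nearly total inclusion even if only a tenth of windows matter. I strongly suspect noise fitting. Expect it with sequencing too, and don't switch to window-specific variances, which roughly echo the starting fraction.

First simulate known fractions on your 4,200 animals. Fit your model from 0.04 and 0.4, with all SNPs and with 50,000 evenly spaced ones. Estimate directly if the full set finds the truth. If only the subset does, I'd take a first stab at estimating there and fixing that fraction for all 630,000.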